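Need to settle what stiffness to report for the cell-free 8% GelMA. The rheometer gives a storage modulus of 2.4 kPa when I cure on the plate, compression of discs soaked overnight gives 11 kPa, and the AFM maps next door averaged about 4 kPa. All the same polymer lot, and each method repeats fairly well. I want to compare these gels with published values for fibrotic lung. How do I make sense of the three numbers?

Your numbers agree better than they appear to, because the rheometer measures shear modulus while compression and AFM normally give Young's modulus. For a nearly incompressible gel, Young's modulus is about three times the shear modulus, so you are really comparing roughly 7, 11 and 4 kPa. That spread is ordinary between methods.

1. The rheometer value describes the unswollen gel, cured in a different geometry from your discs. Light dose, oxygen exposure and cooling before curing can all change the network.
2. Compression describes the swollen bulk gel. It reads higher with faster loading, a fit at larger strain or discs that grip the platens.
3. AFM probes the outer few micrometers, which can be softer because oxygen inhibits curing at exposed surfaces. The tip and contact model also matter.

For the lung comparison, I would lead with the AFM value, since much of the commonly cited literature uses AFM, and report compression alongside it as the bulk stiffness. If a paper used compression or rheometry, compare it with your matching measurement. Give the 2.4 kPa as the shear storage modulus as cured, and don't average the three.

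By AFM, normal lung is typically around 1 to 2 kPa, while fibrotic human lung often averages around 15 kPa, with very wide local variation. Your gel is therefore best described as moderately stiffened, below dense established scar. Check the species and whether the tissue was fresh, frozen or decellularized.

Before finalizing, check the test temperatures, since GelMA can be noticeably stiffer at room temperature. The cleanest comparison is to cast one batch, soak it overnight in PBS at 37 °C, and test three to five discs per method, wet and at that temperature. Use about 1 Hz and 1% strain with rough plates for rheometry, fit compression over 5 to 15% strain, and use a spherical AFM tip. Mapping a cut face as well will help show whether a soft skin explains the lower AFM value.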